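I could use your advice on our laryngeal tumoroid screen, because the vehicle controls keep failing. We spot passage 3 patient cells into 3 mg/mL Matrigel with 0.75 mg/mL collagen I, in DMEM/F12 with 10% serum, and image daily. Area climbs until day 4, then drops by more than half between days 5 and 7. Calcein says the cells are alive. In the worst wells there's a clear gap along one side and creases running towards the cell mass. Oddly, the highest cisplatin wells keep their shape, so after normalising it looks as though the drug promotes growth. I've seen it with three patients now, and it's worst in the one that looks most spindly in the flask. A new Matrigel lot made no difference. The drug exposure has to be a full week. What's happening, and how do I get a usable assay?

Your gels are almost certainly contracting and detaching, probably because fibroblasts carried over from the tumour are activated by the collagen and pull on its fibres. The timing, gap, creases and spindly culture all fit. High cisplatin kills or disables the contractile cells, so those gels keep their area and appear to grow relative to the collapsed controls.

Drop the collagen, since even small amounts can contract. Set 30 µL of 4 mg/mL Matrigel per well of a 96-well plate for two hours, then spot 5,000 cells in 5 µL on top. Matrigel with your current medium tends to give small, non-invasive tumoroids, so drive invasion with complete Endothelial Cell Growth Medium 2 mixed 1:1 with fibroblast-conditioned medium. Collect that from 80 to 90% confluent tumour fibroblasts in your usual medium, spin, filter at 0.22 µm and freeze one pooled batch. Simply lowering serum risks losing the fibroblasts.

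Isolates may differ, so pilot each untreated for seven days against the current gel, at full and half cell density. Stain for pan-cytokeratin and vimentin. Cells positive only for vimentin suggest fibroblasts, while double-positive cells suggest partly mesenchymal tumour cells. If you want a tumour-only screen, deplete fibroblasts by brief differential trypsinisation or EpCAM selection, remembering that selection can lose mesenchymal tumour cells. If you need collagen, try full-well gels on poly-D-lysine and glutaraldehyde-treated plates, washed thoroughly. Avoid suppressing contraction with ROCK inhibitors, which can alter drug response.

Back up area with a 3D ATP viability endpoint, with a day-zero plate and a kill control, bearing in mind that fibroblasts contribute signal. If gels still collapse, use spheroids in ultra-low attachment plates. Your existing area data after day four can't support drug response conclusions.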